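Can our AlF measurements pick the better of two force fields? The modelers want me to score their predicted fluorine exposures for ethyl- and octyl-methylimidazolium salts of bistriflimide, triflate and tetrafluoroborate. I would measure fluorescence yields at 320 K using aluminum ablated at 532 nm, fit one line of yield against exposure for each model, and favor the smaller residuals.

That single line could punish a good model. Anion identity changes the yield enormously: triflate is dimmer than bistriflimide by a factor of 10–15 at comparable simulated exposure, and tetrafluoroborate rivals bistriflimide with a fraction of the exposed fluorine.

My first task is to interleave each salt with the bistriflimide sharing its cation, compare integrated signal and exposure ratios, and let the measured responses set my run lengths. I'll use about 42 J/cm² to quantify triflate.

Fitting each anion separately won't rescue the score. For bistriflimide and tetrafluoroborate, lengthening the chain cuts simulated exposure by roughly three quarters but yield by only about a third. Conceivably the aluminum reaches below the outer layer. Triflate's yield doesn't decrease at all.

I'll request bulk fluorine densities too, and compare yield ratios with both limits at 11 and 42 J/cm² wherever measurable. A low-fluence move toward the surface limit would be suggestive, but might be fortuitous. I won't reject either force field on AlF residuals, and I'll request ion scattering to choose between them.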